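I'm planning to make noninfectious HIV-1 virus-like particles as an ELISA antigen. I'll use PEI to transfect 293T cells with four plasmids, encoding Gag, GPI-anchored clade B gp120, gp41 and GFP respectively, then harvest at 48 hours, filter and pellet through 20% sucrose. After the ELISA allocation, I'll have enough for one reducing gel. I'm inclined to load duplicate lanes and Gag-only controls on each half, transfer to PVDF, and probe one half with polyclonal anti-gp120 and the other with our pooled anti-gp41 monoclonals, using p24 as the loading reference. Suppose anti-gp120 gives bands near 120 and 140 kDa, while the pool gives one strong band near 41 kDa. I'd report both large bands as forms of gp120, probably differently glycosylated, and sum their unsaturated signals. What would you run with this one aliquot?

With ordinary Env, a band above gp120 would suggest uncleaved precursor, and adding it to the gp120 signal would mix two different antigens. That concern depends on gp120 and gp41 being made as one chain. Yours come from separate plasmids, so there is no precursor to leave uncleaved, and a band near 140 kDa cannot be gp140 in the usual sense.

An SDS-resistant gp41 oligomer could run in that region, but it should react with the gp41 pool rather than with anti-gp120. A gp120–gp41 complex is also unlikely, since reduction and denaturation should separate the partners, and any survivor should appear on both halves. That last expectation is untested, though, because staining free gp41 does not show how well the pool recognizes it within anything larger. Would your reading change if the pool were blind to such forms? It would not. The plasmids rule out a precursor whatever the antibodies detect, an oligomer of gp41 alone offers nothing for anti-gp120 to bind, and separately made chains should come apart when heated with SDS and reductant.

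That leaves two forms of gp120 as much the likeliest explanation. About half of its mass is carbohydrate, so differences in glycan processing could reasonably produce this spacing. PNGase F could test that on a later preparation, but the sum depends only on both bands being gp120.

I would run the gel as you propose, with duplicates and controls on each half. Provided both large bands are absent from the Gag-only lanes, report them as gp120, probably differently glycosylated, and sum their unsaturated signals relative to p24.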